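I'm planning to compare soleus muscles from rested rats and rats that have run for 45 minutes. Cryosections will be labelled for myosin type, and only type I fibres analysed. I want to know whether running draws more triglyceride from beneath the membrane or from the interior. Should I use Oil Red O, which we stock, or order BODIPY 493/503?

Differences in fibre composition between animals won't confound this, as you are analysing one type. What concerns me is that your answer is a contrast between locations. Such a contrast is trustworthy only if the label reports equally well in both, and uneven performance repeats itself in every animal.

In human muscle, Oil Red O favours the fibre's edge, perhaps because it colours membrane lipids while its background conceals droplets. For rats that is a suspicion, but if it holds, you would underestimate the interior's contribution.

Order the BODIPY, because Oil Red O can make widespread depletion look peripheral. Stain fixed sections for 20 minutes in the dark, with rested and exercised tissue on each slide, and image by the next day. Measure percentage stained area in an outer band and in the interior, and test whether running affects them differently. To check the suspicion, stain adjacent pilot sections with both dyes, and take any disagreement over location to electron microscopy.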